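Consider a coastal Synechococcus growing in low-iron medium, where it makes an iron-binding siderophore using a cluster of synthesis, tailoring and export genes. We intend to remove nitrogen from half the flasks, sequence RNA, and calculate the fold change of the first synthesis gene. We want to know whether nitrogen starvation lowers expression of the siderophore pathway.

Calling that fold change "the pathway's response" could miss a decline or give the wrong sign. To see why, write the expected normalised count for gene g as

C(g) = k(g) × [M(g) + A(g)],

where k is a detection factor, M is mRNA, and A is antisense RNA counted by an unstranded library. Dividing starved by fed cancels k:

R(g) = [M(g) + A(g)]starved / [M(g) + A(g)]fed.

Nothing here forces different genes to share R. For the microcystin cluster of one nitrogen-starved Microcystis strain they don't: ratios lie below, above or indistinguishably near one while product per cell falls. Whether mRNA or antisense accounts for this is unresolved, and Synechococcus must be examined for itself.

The design follows. Remove A by strand-specific sequencing. Estimate R for every gene from three starved and three fed flasks. Because R contains no product information and varies with time, measure siderophore per cell and a stress indicator with it, at one daily hour through refeeding. Cheaper designs remain uncompared. Base the pathway conclusion on all the ratios together with the product.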